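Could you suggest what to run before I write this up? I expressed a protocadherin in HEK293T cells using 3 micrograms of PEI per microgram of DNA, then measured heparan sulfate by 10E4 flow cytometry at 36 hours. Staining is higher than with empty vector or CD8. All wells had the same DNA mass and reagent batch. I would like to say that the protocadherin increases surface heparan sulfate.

First find out whether your controls went down. PEI binds heparan sulfate proteoglycans and promotes their uptake. If the protocadherin counteracts this and CD8 doesn't, you get your pattern however carefully the wells were matched.

Set up all three plasmids with Lipofectamine as your main experiment, with a parallel PEI set and some cells that receive nothing. Lift them together without trypsin. Check that Lipofectamine plus empty vector stains like the untouched cells, because cationic lipids can engage proteoglycans too. If it doesn't, try electroporation. Also confirm comparable surface protocadherin in both sets, using an antibody that doesn't bind heparan sulfate.

Subtract background from the medians and divide protocadherin by empty vector to get R for each reagent. Then estimate log(R with PEI) − log(R with lipid), with a confidence interval over independent transfections.

Your claim is supported if staining rises with both reagents and passes the untouched cells. A rise confined to PEI that merely approaches them suggests protection, which you should call PEI-dependent. The precedent for this is thin and mostly qualitative, so let your own comparison decide.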